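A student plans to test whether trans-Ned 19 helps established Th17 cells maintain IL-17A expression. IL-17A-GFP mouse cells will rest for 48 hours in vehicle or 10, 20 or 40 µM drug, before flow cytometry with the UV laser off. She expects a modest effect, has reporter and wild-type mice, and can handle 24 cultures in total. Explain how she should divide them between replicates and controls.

A good answer notes that a small optical difference is being sought between samples containing different amounts of an added compound. Choosing the excitation light doesn't guarantee that only the intended molecule responds, and any other emitter produces a bias that replication cannot average away. For instance, protein fluorescence excited at 295 nm is assigned to tryptophan, yet some proteins give overlapping emission, probably from ionized tyrosine. It takes a tryptophan-free variant to expose it.

Here the other emitter is trans-Ned 19, which can raise GFP-channel signal although the UV laser is off. Cells that have lost GFP could be lifted back over a vehicle-set gate, increasingly so with dose. Spending nearly every culture on reporter replicates could therefore give a precise but false finding that the drug maintains expression.

Her equivalent of the tryptophan-free protein is a drug-loaded wild-type cell. A sound allocation is three independent experiments of eight cultures, each with reporter and wild-type cells at all four conditions. Activation, resting time, washing and instrument settings must match. Within each experiment, she should set a separate gate at the 99.5th percentile of each wild-type culture, and use it solely for the reporter culture at the same dose.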